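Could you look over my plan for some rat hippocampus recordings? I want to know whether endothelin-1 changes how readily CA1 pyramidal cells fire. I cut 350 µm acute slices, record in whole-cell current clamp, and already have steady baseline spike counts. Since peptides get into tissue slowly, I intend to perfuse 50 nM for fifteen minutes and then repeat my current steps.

Start at 200 pM instead. Your slices contain vessels that still contract, and endothelin-1 at 1 nM or more can constrict them, destabilize the patch and abolish spikes. Silence at 50 nM would therefore not demonstrate neuronal signaling.

Watch a large nearby vessel during application, and lower the dose if it narrows or the tissue moves. Require series resistance to stay within 15% of baseline for 30 minutes, and do not escalate to enlarge a modest effect. This limit rests on sparse mouse amygdala evidence, so verify it in CA1, where even the direction of the response could differ.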